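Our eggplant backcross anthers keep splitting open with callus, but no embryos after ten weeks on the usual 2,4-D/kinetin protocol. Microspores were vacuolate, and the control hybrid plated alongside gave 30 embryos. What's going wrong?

Most likely the medium doesn't suit this genotype. The control clears your technique, but some eggplant backcrosses give only callus on 2,4-D/kinetin and can form embryos directly on an auxin-free medium.

Before plating more or dropping them, try 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite. Chill buds at 4 °C for 24 hours, give anthers eight days at 35 °C in darkness, then move to 25 °C with 16 hours of diffuse light. After induction, subculture every 15 days on R medium with 0.1 mg/L kinetin. Embryos can appear within a month.

It may not suit every family, so compare it with your usual medium, using three replicates of 15 anthers each. Trim off the filaments and score each donor separately, because one or two plants may supply nearly all your embryos.

Meanwhile, find out where the callus comes from. Growth from inside the anther may be microspore derived, whereas growth from the wall or filament stump is usually somatic. Run flow cytometry on a dozen pieces. A haploid peak indicates microspore origin, but diploid pieces need markers heterozygous in the donor, since spontaneous doubling is common.

If it is microspore derived, you can still get your lines through shoots. Move it to MS with about 2 mg/L zeatin and 0.1 mg/L IAA in the light, subculture every three weeks, and root on hormone-free medium. Keep each callus separate, as its shoots may all be one genotype.

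If neither route works, try slightly younger buds and a fifth of your usual 2,4-D, transferring by day 12 to 0.1 mg/L kinetin alone. Failing that, isolated microspore culture removes the wall tissue, though expect to regenerate through callus there too.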